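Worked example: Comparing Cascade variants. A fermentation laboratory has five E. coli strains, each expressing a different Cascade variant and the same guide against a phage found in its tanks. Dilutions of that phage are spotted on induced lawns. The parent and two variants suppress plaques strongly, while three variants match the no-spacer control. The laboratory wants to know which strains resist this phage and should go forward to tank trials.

Plaque assays can mislead when the aim is to distinguish weak interference from none, a question better answered by transforming pre-induced cells with target, escape and empty plasmids. Here the aim is phage resistance, which the plates measure directly. Activity too weak to protect would not change the decision. Calculate efficiency of plaquing as the titre on each strain divided by the titre on the no-spacer control, and confirm it with independent cultures. Advance the two protective variants, and describe the other three as giving no detectable protection against this phage.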